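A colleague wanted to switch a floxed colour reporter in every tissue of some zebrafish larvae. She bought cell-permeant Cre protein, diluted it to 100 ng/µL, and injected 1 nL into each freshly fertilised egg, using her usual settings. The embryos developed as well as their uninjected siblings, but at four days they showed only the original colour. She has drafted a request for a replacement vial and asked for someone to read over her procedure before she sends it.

Healthy, unswitched larvae are what arise when working enzyme is delivered in too small an amount. Her injection contained 100 pg. That is a familiar quantity for mRNA, each copy of which yields many proteins, but a protein injection supplies all the enzyme the embryo will ever get. No visible recombination is expected at her dose, so the result cannot condemn the vial.

She should repeat the work at 1 ng per zygote, which means 1 nL of a 1 µg/µL solution, freshly diluted on ice and placed inside the cell. About two in three carriers should then grow into healthy, completely switched larvae. A cautious step up to 0.5 ng would leave most of them mosaic. Heavy losses are a concern at around 10 ng, although the range below that is poorly charted.

Because this guidance rests on one lot and one reporter, she would ideally run 0.5, 1, 2 and 5 ng alongside uninjected and mock-injected controls. She should keep whichever dose yields the most healthy larvae with uniform new colour and none of the old.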